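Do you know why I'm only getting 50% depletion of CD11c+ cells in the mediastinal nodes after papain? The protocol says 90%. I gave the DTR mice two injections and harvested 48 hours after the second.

Most likely the nodes are refilling before you harvest. Depletion is greatest around 24 hours after DT, and papain drives rapid recruitment. In order of likelihood, I'd consider these causes:

1. DCs have rebounded by 48 hours. Harvest 18 to 24 hours after the last dose. For sustained depletion, start a day before papain and dose every 24 to 48 hours, using bone marrow chimeras because repeated DT can kill standard CD11c-DTR mice.

2. Your gate is too broad. Total CD11c+ includes plasmacytoid DCs, activated lymphocytes and monocyte-derived cells, which can deplete poorly. In inflamed lung, CD64+ inflammatory DCs can even rise above control levels with repeated DT and hide the loss of conventional DCs. This is less certain in nodes, so count them separately to check. Gate live, lineage-negative, CD64-negative, Siglec-F-negative cells, then separate MHCII-high migratory from CD11c-high resident DCs. Judge depletion on XCR1+ cDC1s and Mgl2+ (CD301b+) cDC2s if your panel allows. Compare counts per node against papain-treated mice without DT.

3. The DT is weak or underdosed. Use a fresh aliquot at about 4 ng/g intraperitoneally, avoiding refreezing. If only some mice fail, suspect missed injections or genotype.

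Regate your existing files first, since that's free. Then compare 24 and 48 hour harvests with three mice each plus PBS controls, taking spleen alongside the nodes. Good depletion only at 24 hours means rebound, while poor splenic depletion at 24 hours points to the toxin or mice. If the spleen clears but those subsets persist in the nodes, try 8 ng/g while monitoring weight, and fall back on zDC-DTR chimeras if conventional DCs are your target.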